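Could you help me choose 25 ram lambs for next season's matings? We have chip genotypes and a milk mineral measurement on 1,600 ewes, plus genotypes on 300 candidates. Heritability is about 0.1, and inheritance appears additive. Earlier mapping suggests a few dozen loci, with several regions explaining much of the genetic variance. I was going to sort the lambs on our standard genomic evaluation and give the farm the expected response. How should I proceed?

When only about 50 loci control a trait, a handful usually carry much of its genetic variance, because each contributes 2p(1−p)a² and both allele frequencies and effects vary. GBLUP assigns equal prior variance to all markers, while a random forest can concentrate on the informative ones. A tuned forest may therefore choose better rams even under purely additive inheritance. Your small flock and low heritability strengthen the case for trying it.

1. Simulate your population with 50, 100 and 5,000 QTL, nesting smaller sets within larger ones. Cross these with heritabilities of 0.1 and 0.5 and nested references of 1,000, 1,600 and 2,000 ewes.
2. Compare the variance explained by the top simulated regions with your mapping results to decide which scenarios are plausible. This matters most, since forests deteriorate as QTL are added and GBLUP hardly moves.
3. Tune on one separate replicate. Fit both models to the same 20 further replicates and predict a later generation. Include Bayesian variable selection if you can, as it also exploits sparsity.
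4. Correlate predictions with true breeding values, and report each scenario's mean paired difference from GBLUP with its standard error. Expect a modest forest lead around 50 QTL and none from about 100 upwards.
5. Regress true on predicted values. GBLUP's slope should be near one and the forest's above one, so raw forest predictions would understate your chosen rams' superiority.
6. Train the model that wins in the plausible scenarios on your ewes and take the top 25 lambs. Multiply their mean predicted superiority by that slope, then halve it for an approximate progeny response from the sire side.

These thresholds come from a single simulation design, so use your own chip and linkage disequilibrium. If your large regions sit on a polygenic background, the benefit is plausible but untested, and you should simulate that too.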